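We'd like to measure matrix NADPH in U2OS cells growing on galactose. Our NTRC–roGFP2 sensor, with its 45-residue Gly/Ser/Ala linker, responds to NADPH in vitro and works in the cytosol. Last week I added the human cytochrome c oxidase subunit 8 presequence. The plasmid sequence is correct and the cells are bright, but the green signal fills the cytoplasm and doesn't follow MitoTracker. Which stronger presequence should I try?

Keep your presequence and cut the linker to 30 Gly/Ser/Ala residues. The longer linker can block mitochondrial accumulation despite working in the cytosol, while the shorter one allows targeting with essentially the same NADPH response. A stronger presequence is an untested fix.

Build presequence, NTRC with both catalytic domains, shortened linker and roGFP2, in that order. Image it beside your current construct with MitoTracker, adding protease protection if you need proof of matrix entry. Do run that comparison, because the evidence is qualitative, the mechanism is unknown and linker sequence might also matter.

Once it localizes, make a control with the same linker and all four NTRC active-site cysteines changed to serines. Check the purified dimer with NADPH, since the monomer won't respond, and perturb NADPH supply in your cells. Dithiothreitol and peroxide shift even the inactive control, so they can't prove sensing.

Finally, calibrate the 405/488 nm ratio by full reduction and oxidation in mitochondria. Include time-matched untreated cells, as nutrient-poor imaging buffer can cause oxidative drift.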